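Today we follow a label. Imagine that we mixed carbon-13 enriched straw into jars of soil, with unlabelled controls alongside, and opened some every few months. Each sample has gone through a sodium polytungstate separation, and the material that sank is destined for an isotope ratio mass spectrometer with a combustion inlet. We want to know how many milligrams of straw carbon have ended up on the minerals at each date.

Salt that contains no carbon changes neither the carbon isotope ratio nor the amount of carbon in your pellet. Washing can change both, because sodium-loaded soil sheds organic matter into fresh water. Three washes may take a tenth of the soil's carbon, and we cannot assume that the label leaves in proportion. So test your reagent for C and N, dry the pellet unwashed, weigh it and grind the lot. Multiply its salt-inclusive mass in grams by the measured milligrams of carbon per gram, then by the straw-derived proportion from your isotope data.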